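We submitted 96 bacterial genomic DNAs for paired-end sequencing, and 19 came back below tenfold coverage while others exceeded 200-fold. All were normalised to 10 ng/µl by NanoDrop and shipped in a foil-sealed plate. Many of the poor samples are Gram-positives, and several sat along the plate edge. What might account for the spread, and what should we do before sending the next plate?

Uneven DNA input is the best bet, with three likely contributors:

1. NanoDrop counts RNA and contaminants, overestimating low-yield Gram-positive extracts. Use lysozyme or bead beating, add RNase, and normalise by Qubit or PicoGreen.

2. Extraction carryover can inhibit library preparation. Bead-clean samples with A260/230 below about 1.8.

3. Edge wells may have evaporated or leaked. Heat-seal or cap, spin down, and ship on dry ice.

First, Qubit the 19 stocks alongside a few good ones, and ask the facility for arrival volumes and library yields. Low stock concentrations implicate extraction, low volumes implicate sealing, and failed libraries despite adequate DNA suggest inhibitors. If the libraries were fine, request repooling and a top-up run. For the next plate, ask for a shallow run to balance the pool.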